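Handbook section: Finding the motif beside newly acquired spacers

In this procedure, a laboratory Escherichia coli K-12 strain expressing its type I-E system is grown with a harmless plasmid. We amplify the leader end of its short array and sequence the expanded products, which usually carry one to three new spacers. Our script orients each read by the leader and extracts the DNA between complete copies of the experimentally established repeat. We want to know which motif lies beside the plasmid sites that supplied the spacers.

Use the extracted spacers directly. Short arrays need their boundaries corrected when a program has had to infer the repeat from a few imperfect copies and has left some of it on every spacer. Real targets then gain mismatches, and their flanks can be read from the wrong place. Our script cuts at complete copies of a known repeat, so that inference never takes place.

1. Keep the orientation assigned from the leader. The direction of this array is known, and preserving it keeps upstream and downstream flanks separate.

2. Remove spacers already present in the starting strain, and collapse identical new ones. Parental spacers say nothing about this experiment, and read counts partly reflect amplification and growth.

3. Map the remainder to the plasmid and chromosome with CRISPR arrays masked. Set aside spacers with several equally good locations, because their source flanks are uncertain.

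4. Extend alignments over the whole spacer before filtering. Demand exact or nearly exact matches, since the source DNA is known and has had little time to change.

5. Collect about ten bases beyond each end on the strand matching the spacer. Treat the plasmid as circular so that sites near the start of its sequence file keep both flanks.

6. Plot the two flanks separately, counting each site once. A type I motif should directly adjoin the protospacer's 5′ end and be supported by several independent spacers. A signal on the opposite side calls for a check of the strand convention.

7. Do not shorten spacers because many share one terminal base. In this system, acquisition carries the last PAM base into the array, so note whether the script counts that position as repeat or spacer when reporting coordinates.

8. Record the result as a motif associated with acquisition. An interference assay is needed to establish that it also permits destruction of a target.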